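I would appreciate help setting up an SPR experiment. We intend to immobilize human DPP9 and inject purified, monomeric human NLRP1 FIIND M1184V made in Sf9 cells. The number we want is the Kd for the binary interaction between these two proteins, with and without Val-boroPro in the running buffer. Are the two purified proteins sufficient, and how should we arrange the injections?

Those two proteins are sufficient. Extra UPA matters when the aim is the ternary complex: Sf9 coexpression of FIIND M1184V and DPP9 can give coeluting proteins that read as bare DPP9 dimer by SEC–MALS. Labs differ on that outcome, so if you later build that complex, include SUMO–UPA and check the mass with and without it.

Your target is the binary Kd. Monomeric FIIND binds DPP9 in this assay even when it cannot cleave itself, so binding needs no released UPA.

Immobilize DPP9 at modest density and leave a reference surface blank. Inject a twofold FIIND series from 40 µM down to about 0.3 µM, with buffer blanks and one repeated concentration. Expect rapid association and dissociation, and a Kd of a few micromolar. Subtract the reference and blanks, then fit the plateau responses to R = Rmax × C/(Kd + C), where C is the FIIND concentration.

Repeat with Val-boroPro in both samples and running buffer, where you should still see binding. Run both series with just FIIND and DPP9.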